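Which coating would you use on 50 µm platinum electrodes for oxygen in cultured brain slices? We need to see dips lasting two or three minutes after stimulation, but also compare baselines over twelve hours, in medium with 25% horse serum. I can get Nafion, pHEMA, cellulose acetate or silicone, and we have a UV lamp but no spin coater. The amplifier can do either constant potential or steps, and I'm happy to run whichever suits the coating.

I'd use pHEMA, roughly 10 to 20 µm thick. It keeps serum proteins off the platinum, responds within seconds and needs no spin coater.

Clean the electrodes and treat any glass insulation with methacrylate silane for adhesion. Start with HEMA containing 1 to 2% EGDMA crosslinker and 1% DMPA photoinitiator, adding a few percent of dissolved pHEMA if it is too runny. Dip or apply a tiny droplet, then cure at 365 nm under nitrogen, since oxygen inhibits polymerisation. Try ten minutes on a spare first. Soak for two days in several changes of sterile PBS to remove toxic monomer.

Use steps to about −0.65 V against Ag/AgCl, initially for one second every 15 seconds, resting at open circuit and averaging the end of each pulse. That gives eight to twelve points per dip while limiting oxygen consumption and alkali buildup. Constant potential is better if you later need faster kinetics.

Condition in warm serum medium until steady, and calibrate before and after with identical timing. Run twelve hours without a slice first, so you know the smallest baseline change you can trust. Frequent pulsing can raise the current under thick pHEMA. That may not apply to thin films and short pulses, but serum fouling could hide it, so run a PBS blank too. If that climbs, pulse rapidly only around stimulation and in brief hourly bursts for baselines.

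If the pHEMA won't stick, dip coat in 2 to 5% cellulose acetate in acetone. Nafion is easy but less dependable over long serum exposures. Silicone excludes contaminants best, but needs the reference and electrolyte behind the membrane.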